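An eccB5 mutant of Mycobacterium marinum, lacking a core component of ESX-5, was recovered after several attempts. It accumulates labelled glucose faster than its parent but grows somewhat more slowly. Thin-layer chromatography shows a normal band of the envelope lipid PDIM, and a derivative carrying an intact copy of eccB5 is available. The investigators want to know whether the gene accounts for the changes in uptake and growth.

Compare ampicillin sensitivity across parent, mutant and complemented derivative before assigning either change to eccB5. This follows from how the clone arose.

Losing ESX-5 normally prevents growth unless the outer membrane is leaky. Demanding a viable colony therefore enriches for unrelated envelope defects. PDIM loss is only one such defect, so a normal band leaves the others untested. How often they occur is unknown.

Ampicillin must cross that membrane to act. With beta-lactamase inhibited, sensitivity reports leakiness whatever its origin. Place discs containing 200 µg ampicillin plus 25 µg clavulanic acid on at least three lawns per strain, and calculate each inhibition area as A = π × (diameter/2)².

As rough bookkeeping, let P be the parental area, B the background contribution and G the effect of losing the gene. The mutant gives P + B + G. Complementation, verified by restored PE_PGRS secretion, leaves P + B. Thus complemented minus parent estimates B, while mutant minus complemented estimates G.

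A positive B well beyond replicate scatter indicates a probable secondary defect. In that case, credit eccB5 only with changes that complementation reverses, and only within this background.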